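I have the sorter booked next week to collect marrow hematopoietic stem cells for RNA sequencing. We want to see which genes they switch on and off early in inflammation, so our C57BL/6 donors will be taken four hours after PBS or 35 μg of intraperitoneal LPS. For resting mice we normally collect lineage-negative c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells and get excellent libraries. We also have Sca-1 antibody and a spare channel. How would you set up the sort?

Put Sca-1 in the spare channel and remove CD201 from the sort decision. Both CD201 transcript and surface protein fall substantially within four hours of LPS, even though the conventionally defined stem cell pool keeps its size. Your usual gate would suggest depletion and send responding cells to waste, leaving you to sequence a selected remainder.

From both groups, collect viable singlets that are lineage-negative, c-Kit⁺, Sca-1⁺, CD48⁻ and CD150⁺. Keep recording CD201, with its cutoff set by a fluorescence-minus-one control, and give its intensity and positive percentage alongside each library. Sort fresh controls this way too, because your older libraries represent a different population.

Do not dismiss the CD201⁻ cells as impurities. In resting mice they engraft more weakly and lean toward myeloid output, but they can make multiple lineages and regenerate both subsets.

There is only limited evidence that this gate is stable, so compare total counts and Sca-1 and c-Kit profiles in a rehearsal. A later harvest would need its own pilot, as progenitors may gain Sca-1.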